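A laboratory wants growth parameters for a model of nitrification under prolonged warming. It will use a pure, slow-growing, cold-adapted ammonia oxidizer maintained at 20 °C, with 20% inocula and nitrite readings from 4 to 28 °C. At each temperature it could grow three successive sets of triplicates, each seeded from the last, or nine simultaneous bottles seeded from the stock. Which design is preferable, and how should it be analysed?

The designs use equal numbers of bottles but differ in duration of exposure. Replication reduces random error, but it cannot reveal an effect that develops only after the observation ends. All the replicates simply share the same bias.

The nine simultaneous bottles would each undergo about 2.3 doublings. Over so few, this kind of organism can grow fastest at a temperature where it subsequently slows, even beyond the second passage. Progressive heat damage is the suggested, unproven cause. The model could thus inherit too high an optimum and upper limit, and overpredict growth under lasting warmth.

The successive design is preferable. Transfers should use a constant dilution and nitrite concentration, and each rate should be the exponential slope of ln(nitrite). Plotted by passage, a continuing fall in rate or final nitrite relative to 20 °C disqualifies a temperature, while an unclear trend calls for more passages. The coldest bottles may need a year for one batch, so transfers should concentrate around and above the peak. No rate that is still changing should enter the model, and the optimum is the fastest temperature that is stable across at least three passages.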